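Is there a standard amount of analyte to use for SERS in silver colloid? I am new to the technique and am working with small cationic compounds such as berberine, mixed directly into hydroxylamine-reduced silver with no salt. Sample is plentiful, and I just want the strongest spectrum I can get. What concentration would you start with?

For berberine, use 1 µM final: one volume of 20 µM stock in nineteen of colloid, measured straight away. The analyte governs aggregation, so saturating at 10-100 µM cuts the signal severalfold, while 0.1 µM shows nothing.

Let the strongest extinction band near 700 nm guide you. Simply seeing aggregates is insufficient, because excess analyte makes them too, and monolayer arithmetic is too imprecise.

This optimum is approximate and known for just one system. For other compounds or colloids, scan 0.1-100 µM in tenfold steps and refine around the best.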